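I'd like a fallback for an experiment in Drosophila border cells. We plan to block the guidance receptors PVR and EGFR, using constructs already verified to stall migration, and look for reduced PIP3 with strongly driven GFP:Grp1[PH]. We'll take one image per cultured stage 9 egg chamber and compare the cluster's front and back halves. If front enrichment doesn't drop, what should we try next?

People will suggest that the constructs are inactive, but their effect on migration argues against that.

Consider instead that you are asking a surplus of probe to reveal a shortage of lipid. Whatever else retains the probe sets a floor under the signal. In early fly embryos, this sensor stays polar and even spreads after Torso signaling is removed, perhaps by binding other lipids. Your clusters might likewise stay bright in front, tempting you to call their PIP3 receptor-independent.

I would change the readout next. In embryos, the loss shows in single-bud membrane-to-cytoplasm ratios, apparently at cycle 10 metaphase but not 150 seconds before. So film individual border cells, starting at 30-second intervals, and divide membrane by cytoplasmic intensity. These cells don't divide, so try aligning on protrusion onset, and pick the test time in a separate pilot. Average per egg chamber, and analyse a plain membrane marker identically to see whether folds could explain the enrichment.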